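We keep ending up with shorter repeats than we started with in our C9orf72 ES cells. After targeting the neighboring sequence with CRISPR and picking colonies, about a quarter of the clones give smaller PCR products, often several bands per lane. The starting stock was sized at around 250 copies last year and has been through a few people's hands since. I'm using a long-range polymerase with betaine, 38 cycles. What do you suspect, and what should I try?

I suspect real contractions caused by cutting near the repeat, with PCR exaggerating them. Repair can chew into the tract and delete copies, and if that happens after the first division, one colony carries several lengths. The old stock may also already be mixed. Finally, 38 cycles across 250 GC-rich repeats strongly favors short molecules and can create false bands.

I'd first run triplicate PCRs on a few affected clones, the current parent and, if available, last year's DNA.

- Reproducible bands specific to each clone suggest real contractions, although short alleles in a few cells can dominate the lane.
- Short bands in the parent but not last year's DNA suggest the stock has drifted.
- Bands that change between replicates suggest PCR artifacts or very rare templates.

Then check the parent and those clones by Southern blot with a flanking probe, or by amplification-free long reads, to get the true proportions. To separate editing from drift, size 30 to 50 mock-electroporated subclones. A similar contraction rate implicates the stock or culture, while a much lower one implicates the cut.

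For the next attempt, I'd make these changes:

- Thaw the earliest vial, subclone it, bank a verified full-length clone, and target within a few passages.
- Move the guide a few hundred bases from the repeat if your edit allows, and use Cas9 protein to keep exposure brief. A nickase isn't a guaranteed fix, since nicks beside the C9orf72 repeat can lengthen it and sometimes shorten it. That may not hold in every line, so size a pilot batch for both gains and losses before switching.
- Try 28 to 32 cycles with 50 to 100 ng of intact DNA, 1 to 2 M betaine and generous extension times. Partly substituting 7-deaza-dGTP can help, though it weakens ethidium staining.

If the guide can't move, just pick extra colonies, since three quarters apparently keep their length. You may already have what you need among those, or can subclone a valuable mixed clone. Confirm the keepers by Southern and resize them after expansion.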